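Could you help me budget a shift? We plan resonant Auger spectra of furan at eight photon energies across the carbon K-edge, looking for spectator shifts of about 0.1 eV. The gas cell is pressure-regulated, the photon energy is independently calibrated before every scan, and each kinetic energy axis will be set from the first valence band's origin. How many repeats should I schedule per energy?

Monochromator drift would normally govern the schedule, but your calibration before every scan covers that. I am more concerned that your reference is one component of a pattern, and the variable you are scanning can reshape that pattern. When intensity moves between neighbouring components, it is easy to follow the wrong one, and every repeat reproduces the mistake.

Here the pattern is a vibrational progression. Nuclei move during the core-excited state's lifetime, so the origin can fade beyond recognition while keeping its binding energy. If you take an excited level for it, kinetic energies come out too high, probably by one to a few tenths of an eV. That error would vary with photon energy and could pass for your shifts. The origin can be lost in a related nitrogen heterocycle, so I would suspect it in furan and check before allocating repeats.

Book a calibrated non-resonant valence spectrum first, then one pass through all eight energies. Overlay each isolated participator (one-hole) band on its direct counterpart at matched resolution, letting height and offset vary. Calibrate on the measurable band whose envelope changes least, even if the first is sharper off resonance. Give its peak the binding energy of that same feature in the direct spectrum, and add (hν − BE_ref) − KE_ref to each axis. Keep time for off-resonance spectra at identical analyser settings in case no band is stable, then set the number of repeats from the scatter that remains after calibration.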